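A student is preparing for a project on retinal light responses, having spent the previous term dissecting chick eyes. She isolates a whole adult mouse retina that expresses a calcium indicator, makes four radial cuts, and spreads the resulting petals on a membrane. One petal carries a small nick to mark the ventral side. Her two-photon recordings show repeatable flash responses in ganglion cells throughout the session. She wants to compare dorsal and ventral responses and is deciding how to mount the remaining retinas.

A hasty verdict would blame the pointed petals for a problem this preparation does not have, and would trim away useful tissue.

Question 1. When does the outline of a retinal piece threaten a recording?

It does so in living chick retina, and probably in other birds. There, corners, slits and folds can provoke spreading depression, a moving wave of depolarisation that suppresses responses far from the injury. A rounded piece of never-folded tissue is then the safer choice.

Question 2. Which detail settles the matter here?

The retina comes from a mouse. Mouse retina ordinarily tolerates relief cuts and orientation marks without producing these waves, and her repeatable responses agree with that.

Question 3. How should she proceed?

She should keep the four cuts, which let the curved retina lie flat, and the nick, which identifies ventral. She should image fields away from the cut margins at matched distances from the optic disc, alternate which region she records first, and compare dorsal with ventral responses within each animal.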